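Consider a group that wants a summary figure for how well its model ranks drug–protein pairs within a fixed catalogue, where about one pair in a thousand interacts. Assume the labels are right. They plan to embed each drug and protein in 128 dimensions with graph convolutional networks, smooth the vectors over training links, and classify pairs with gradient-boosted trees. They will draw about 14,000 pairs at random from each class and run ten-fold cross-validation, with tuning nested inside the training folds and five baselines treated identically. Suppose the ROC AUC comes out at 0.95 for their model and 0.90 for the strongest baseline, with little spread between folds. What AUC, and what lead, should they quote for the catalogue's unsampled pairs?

ROC AUC is the probability that a randomly chosen interacting pair scores higher than a randomly chosen non-interacting pair. We calculate it by comparing one class with the other, so it depends on the distribution of scores within each class and not on how common either class is. Drawing at random from each class preserves those distributions.

We might hesitate over the sample being half positive when the catalogue is only 0.1% positive. For that to change the AUC, however, the sampled negatives would have to be easier or harder than the rest, or the sampled positives unrepresentative. Random draws of about 14,000 each leave little room for either. The smoothing uses training links and the tuning stays inside the training folds, so held-out pairs stand in for unsampled ones. Drugs and proteins will recur across folds, but they also recur in the fixed catalogue we want to rank. The baselines face the same pairs under the same procedure, so their scores carry over too.

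We should therefore quote an AUC of about 0.95 for the unsampled pairs, and a lead of about 0.05 over the strongest baseline's 0.90, with the spread between folds alongside. In practical terms, the model puts an interacting pair above a non-interacting one about 95 times in 100, against 90 for the baseline. Neither figure needs adjusting for the rarity of interactions.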